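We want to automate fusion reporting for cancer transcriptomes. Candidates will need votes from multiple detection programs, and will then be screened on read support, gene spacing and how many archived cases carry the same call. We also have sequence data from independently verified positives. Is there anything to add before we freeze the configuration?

Let known pathogenic pairs bypass all three screens when two or more programs agree. Otherwise, the archive screen can discard a true fusion that won the vote.

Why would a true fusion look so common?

Probably one noisy program's false calls accumulate in the archive. That is unproven, and the loss itself is documented for just one pair in a synthetic control. The bypass works whatever the cause.

It covers only listed pairs, so process your positives unscreened, screened, and screened with the bypass. Trace every loss to its screen before freezing anything.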